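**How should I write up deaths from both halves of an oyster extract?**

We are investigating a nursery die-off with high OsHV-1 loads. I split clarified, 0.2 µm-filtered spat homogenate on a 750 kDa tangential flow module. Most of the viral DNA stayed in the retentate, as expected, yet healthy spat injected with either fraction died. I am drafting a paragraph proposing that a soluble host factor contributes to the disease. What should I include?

That paragraph would credit a host factor with deaths that the virus could readily explain. Although the virion looks too big on paper, roughly one genome in twenty can cross a 750 kDa module, with infectious particles among them. When the full injection holds millions of genomes, the remainder can still produce near-maximal mortality. Similar losses therefore do not imply a second cause.

First multiply your permeate's copies per microlitre by the microlitres injected, and report that dose. Then repeat the separation at 500 kDa, making both fractions up to the feed volume with virus-free seawater. Quantify them again and follow survival in susceptible spat, including groups given untreated feed, the old permeate and seawater.

If lethality disappears along with the viral signal, escaped virus is the simplest explanation. If the new permeate still kills and is qPCR-positive, presume it is infectious and refilter it or try 300 kDa. There is only sparse evidence behind 500 kDa, so let this assay settle your membrane choice, and describe a harmless permeate as having no detectable infectivity.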